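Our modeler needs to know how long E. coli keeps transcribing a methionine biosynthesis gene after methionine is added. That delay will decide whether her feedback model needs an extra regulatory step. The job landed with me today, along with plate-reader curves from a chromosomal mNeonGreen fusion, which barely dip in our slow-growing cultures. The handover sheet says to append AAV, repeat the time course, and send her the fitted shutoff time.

Her delay depends on my separating promoter activity from reporter lifetime. Stable protein hides the shutoff, but AAV might leave me fitting background. Its reputation as a moderate tag comes from plasmid GFP, and at single copy it can extinguish even a strongly expressed reporter.

So I'll append ASV instead. mNeonGreen responds so strongly to tagging that this should already give a half-life of around an hour. That figure has a narrow basis and labs disagree, so only my own measurement goes into the fit.

First I'll compare the ASV strain with its untagged parent and nonfluorescent cells. Our background has ClpXP and is drug-sensitive, so I can block translation with chloramphenicol and spectinomycin, reading every ten minutes for three hours in the relevant medium and growth phase. Using background-corrected fluorescence per optical density, F, I'll find when the tagged-to-untagged ratio halves and set k = ln(2)/half-life.

Production is then approximately dF/dt + (k + growth rate)F. Before sending any delay, I'll test a known shutoff, so that maturation lag isn't mistaken for regulation.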